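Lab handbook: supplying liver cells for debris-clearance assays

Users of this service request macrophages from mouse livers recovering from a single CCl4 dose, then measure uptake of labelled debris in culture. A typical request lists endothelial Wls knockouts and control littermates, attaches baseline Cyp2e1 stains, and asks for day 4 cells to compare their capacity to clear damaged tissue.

Donors that lose endothelial Wls before dosing may remain uninjured, even with Cyp2e1 staining, and so yield resting macrophages.

1. Measure ALT/AST and necrosis against identically dosed controls for every genotype, because zonation mutants range from protected to fully susceptible.
2. Pilot an early bleed, because the evidence for protection is slim and brief injury could be missed.
3. For repair-phase cells, administer CCl4 before inducing deletion, so that donors start with normal zonation.
4. Confirm comparable initial injury before releasing cells, because unequal damage could itself explain differences in uptake.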